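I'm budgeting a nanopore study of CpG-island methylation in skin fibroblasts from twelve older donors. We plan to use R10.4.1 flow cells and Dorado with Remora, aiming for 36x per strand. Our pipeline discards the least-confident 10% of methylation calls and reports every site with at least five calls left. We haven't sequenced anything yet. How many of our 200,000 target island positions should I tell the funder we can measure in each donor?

Budget for about 180,000, less ordinary low-coverage losses.

A Poisson calculation would promise nearly all of them, because it spreads discarded calls randomly. In practice, failures concentrate at particular sites, probably because the caller finds them ambiguous in almost every read. Roughly a tenth of island positions can fall below five calls while mean depth barely moves, and extra sequencing may rescue few.

That allowance rests on thin evidence from one caller version, so sequence one donor first:

1. Fix one confidence threshold genome-wide.
2. Record total calls N and passing calls V for each position and strand.
3. Divide the number of island positions with N ≥ 5 and V < 5 by all island positions. Report N < 5 separately, and repeat for promoters and GC-content bins.
4. Calculate power from the observed V at your targets.

The lost sites appear to be mostly unmethylated, so island averages may read high. Check them against bisulfite data if available. If the loss matters, test a looser threshold or another caller before buying more flow cells.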